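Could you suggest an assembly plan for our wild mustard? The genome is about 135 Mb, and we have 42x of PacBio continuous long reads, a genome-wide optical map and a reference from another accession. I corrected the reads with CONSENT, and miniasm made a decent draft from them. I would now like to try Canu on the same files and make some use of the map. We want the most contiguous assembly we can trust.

Most people would hand the corrected files to Canu and switch off its correction stage. At your genome size, that can cut NGA50 roughly 13- to 30-fold relative to full Canu and lose about a third of the assembly. A decent miniasm draft does not show that the reads suit Canu. The evidence on real reads is thin, so check on your own data as follows.

1. Give Canu the raw reads and let it correct, trim and assemble them. This matters most.
2. Run miniasm on the raw reads too, then polish, since miniasm retains read errors. Compare contiguity and base accuracy with your draft, because correcting first can also fragment miniasm assemblies.
3. Rank the complete pipelines on your full, real dataset. Small genomes can hide the damage and simulations can flatter Canu, so miniasm may win.
4. Alongside NGA50 and misassemblies, check that total length and length in contigs over 50 kb both approach 135 Mb. If a Canu run on CONSENT reads has collapsed, restart from raw reads before tuning anything.

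You can then use the map to improve the miniasm assembly of corrected reads.

1. Digest its contigs computationally and align them to the map, keeping even low-scoring placements. Single reads have too few cut sites to place reliably.
2. Number the map fragments in order, keeping chromosomes separate.
3. Label each read with the fragments spanned by its best contig alignment, leaving it unlabeled if that contig is unplaced.
4. Renumber within chromosomes to close gaps left by unused labels.
5. Reassemble with Kermit, which drops overlaps between reads lacking shared or adjacent labels. Disable label propagation, which can lose sequence.

Expect a modest gain, perhaps a tenth in NGA50. Support for this rests on error-free simulated maps, so confirm it against your unguided draft.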